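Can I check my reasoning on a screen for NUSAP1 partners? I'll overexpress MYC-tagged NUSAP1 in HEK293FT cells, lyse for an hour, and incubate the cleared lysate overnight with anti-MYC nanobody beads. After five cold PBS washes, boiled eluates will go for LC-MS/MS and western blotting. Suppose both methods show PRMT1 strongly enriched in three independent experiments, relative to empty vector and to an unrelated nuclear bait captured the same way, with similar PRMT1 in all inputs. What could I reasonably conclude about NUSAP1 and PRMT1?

Your controls deal with the main ways PRMT1 could appear spuriously. Empty vector covers binding to the beads, the unrelated bait covers the tag and general stickiness of an abundant nuclear protein, and the matched inputs exclude a difference in PRMT1 supply.

The MYC tag could conceivably change what NUSAP1 binds. However, it is only about ten residues long and fails to recruit PRMT1 to your control bait, so it would have to create a new binding site specifically on NUSAP1. That is an unlikely explanation for strong enrichment.

A more relevant limit is what holds the proteins together. NUSAP1 is basic and binds microtubules and DNA, so another protein or nucleic acid could bridge them, and an overnight incubation allows complexes to form after lysis. Both possibilities limit the claim without making the enrichment false.

You could reasonably conclude that PRMT1 specifically and reproducibly associates with overexpressed NUSAP1 in HEK293FT lysates, making it a strong candidate partner. The result would not yet establish direct binding, association at native levels in intact cells, or methylation of NUSAP1. Endogenous co-immunoprecipitation, with and without nuclease, is the natural next step, followed by binding with purified proteins if you want to claim direct contact.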